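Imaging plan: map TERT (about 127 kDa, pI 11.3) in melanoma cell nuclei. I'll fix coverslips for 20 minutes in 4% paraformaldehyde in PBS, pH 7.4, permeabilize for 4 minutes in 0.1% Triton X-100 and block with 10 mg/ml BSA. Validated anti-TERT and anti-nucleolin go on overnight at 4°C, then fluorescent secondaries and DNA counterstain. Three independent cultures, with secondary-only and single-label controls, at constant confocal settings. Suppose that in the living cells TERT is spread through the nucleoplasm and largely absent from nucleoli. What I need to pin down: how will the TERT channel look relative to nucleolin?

Formaldehyde immunofluorescence works best on proteins that are crosslinked in place before they can move and whose epitopes stay accessible afterwards, so the question is whether TERT meets those conditions.

Its pI of 11.3 gives some reason to pause. Very basic proteins and peptides can escape poor fixation and then stick to RNA-rich nucleoli, creating a localisation that never existed in life. To reverse your pattern, though, a large share of TERT would have to remain mobile after fixation. TERT is a large protein with plenty of reactive side chains, it is commonly associated with RNA and protein partners, and its charge is already present in the living cell, where you suppose it stays out of nucleoli. Twenty minutes in 4% paraformaldehyde before any detergent should immobilise most of it, so wholesale relocation is unlikely.

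The other consideration is that nucleoli are dense, and antibodies can penetrate them poorly after crosslinking. This can make nucleolin look brighter at the rim and could conceal a nucleolar pool of TERT. Here it would only darken a compartment that already holds little TERT, so it doesn't change the prediction. It would matter if you later used dark nucleoli alone as proof of exclusion.

You should see diffuse or finely granular TERT staining across the nucleoplasm, with dim holes where nucleolin is brightest. In the merge, nucleolin-positive bodies will sit within a field of TERT signal, with a little overlap from nucleoplasmic nucleolin and optical blur at the edges. Line scans should show TERT dipping across each nucleolus, and the background-subtracted nucleolar to nucleoplasmic ratio should be below one. Measure this in single confocal sections, filling in any nucleolin rings when making masks, because projections add signal from above and below the nucleoli. Your protocol is suitable as written.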